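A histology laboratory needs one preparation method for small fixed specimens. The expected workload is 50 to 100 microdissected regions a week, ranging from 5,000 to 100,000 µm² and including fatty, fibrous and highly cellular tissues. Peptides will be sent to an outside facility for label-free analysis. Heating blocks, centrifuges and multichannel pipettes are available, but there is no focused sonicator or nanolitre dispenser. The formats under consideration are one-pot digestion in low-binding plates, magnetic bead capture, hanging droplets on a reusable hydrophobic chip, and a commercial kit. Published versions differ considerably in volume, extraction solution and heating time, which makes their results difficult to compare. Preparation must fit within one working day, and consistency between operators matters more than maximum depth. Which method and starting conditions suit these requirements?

One-pot digestion in sealed, low-binding 96-well PCR plates is the best fit. It has few transfers, suits multichannel pipettes and needs no sonication. Volumes of around 20 µL sacrifice a little depth in the smallest samples but are much easier to reproduce between operators.

1. Cut sections at a fixed thickness, such as 10 µm, and dewax thoroughly in xylene and ethanol, which also removes most fat. Microdissect beforehand and confirm each capture visually.
2. Add 20 µL of 100 mM triethylammonium bicarbonate, pH 8.5, containing 0.05% dodecyl maltoside. Seal and centrifuge.
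3. Heat at 95 °C for 90 minutes to reverse crosslinks. Use a heated lid, since uneven evaporation is a major source of variation.
4. Cool, centrifuge and add 50 ng of trypsin/Lys-C in 5 µL. Digest for four hours at 37 °C. Reduction and alkylation can be omitted, at the cost of most cysteine peptides.
5. Add 5 µL of 5% formic acid, centrifuge and freeze. Ship on dry ice, with C18 cleanup agreed with the facility to remove debris and salts.

This takes about seven hours. Use single-use reagent aliquots, randomise positions, and include two blanks and three reference tissue samples per plate. Match areas within each comparison, because normalisation cannot correct the missing values caused by a twentyfold input range.

Before adoption, have two operators process all three tissue types at both size extremes in triplicate on separate days. Reasonable targets are a median protein CV below 20% and consistent missed cleavages below about 25%. Fibrous tissue will give fewer proteins even when preparation is good.

If extraction proves inadequate, SDS lysis with magnetic bead capture is the best fallback, although its washes add losses at low input. A commercial kit is preferable when documented reagent lots outweigh cost, provided it is validated for submicrogram fixed samples. Hanging droplets are worth considering mainly when the smallest regions dominate, since evaporation, inversion and chip cleaning all add operator variation.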